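Surface labelling is meant to count the receptors that an outside signal can reach. Muscle cells lacking a matrix protein can expose fewer receptors yet show more activation per exposed receptor, so whole-cell activation looks normal. Whenever a measurement is the product of two factors, a fall in one can conceal a rise in the other.

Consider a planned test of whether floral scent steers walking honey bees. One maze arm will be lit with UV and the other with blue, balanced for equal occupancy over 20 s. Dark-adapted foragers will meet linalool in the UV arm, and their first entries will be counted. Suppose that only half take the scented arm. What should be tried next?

Occupancy is also a product whose factors can offset each other. The fraction entering corresponds to receptor number, and length of stay to activation per receptor. UV holds bees longer, which probably explains why balancing occupancy dims it until it wins only about a third of first entries. A result of one half could therefore be real attraction, wrongly dismissed as chance.

Before raising the dose, measure first entries without scent, in bees given the same light exposure, and use that baseline. Plot occupancy each second too, looking for curves that separate and cross. If a neutral start is required, calibrate on the response being scored: test several intensity ratios, interpolate on a log scale to equal first entries, and verify the setting with fresh bees.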